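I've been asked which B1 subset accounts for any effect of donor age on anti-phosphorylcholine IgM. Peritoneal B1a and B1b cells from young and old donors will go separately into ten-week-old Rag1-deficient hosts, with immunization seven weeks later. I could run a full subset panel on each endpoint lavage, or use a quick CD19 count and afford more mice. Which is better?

Host age won't confound this, as all the recipients are the same age.

What bothers me is assigning a late result to an early label. Over weeks, a graft can be reshaped by unequal growth or changes of phenotype, and its output then belongs to a mixture.

My B1a recipients could accumulate B1b cells, whether by conversion or outgrowth. An age effect in those cells would show up in both arms, and I'd wrongly blame B1a cells too. A CD19 count couldn't reveal that, however many mice I added. Other labs' findings vary, so I need to look for myself.

I'll take the full panel. For each mouse I'll count live lavage cells, gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, and split by CD5. That gives me two absolute counts to pair with its serum. I'll plot specific IgM against each, marking donor age and transfer group, before attributing anything to either subset.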